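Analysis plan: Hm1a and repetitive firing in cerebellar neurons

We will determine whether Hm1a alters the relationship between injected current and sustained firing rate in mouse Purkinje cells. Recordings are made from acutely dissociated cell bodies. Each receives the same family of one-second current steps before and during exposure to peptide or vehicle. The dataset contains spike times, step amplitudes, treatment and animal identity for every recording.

The usual first choice is to compare spike counts at matched currents, and we will do so. Counts can miss an activator's effect when the question concerns responses to synaptic input, which are better tested with a fixed stimulus initially giving about 50% firing. Our dissociated somata have neither dendritic trees nor synaptic drive, and sustained rate is itself the quantity of interest.

We will calculate each cell's rate change at every current and compare peptide with vehicle, nesting cells within animals. Conclusions will apply to repetitive somatic firing.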